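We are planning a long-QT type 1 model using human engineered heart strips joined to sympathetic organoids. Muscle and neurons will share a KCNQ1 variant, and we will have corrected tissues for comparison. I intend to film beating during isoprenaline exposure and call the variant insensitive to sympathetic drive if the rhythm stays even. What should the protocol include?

Your strips contain neurons, yet nothing in the plan is designed to fire them. In innervated KCNH2-mutant muscle, isoprenaline misses irregularity that nicotine under atropine provokes. Whether KCNQ1 behaves similarly is open, so check.

Challenge variant and corrected strips with 30 µM nicotine under 100 nM atropine, and separately with 1 µM isoprenaline. Compare interbeat-interval standard deviations against baseline and across genotypes. To detect direct drug effects, see whether nicotine under atropine pushes neuron-free variant strips beyond their own resting irregularity. Withhold the label "insensitive" if isoprenaline is your only evidence.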